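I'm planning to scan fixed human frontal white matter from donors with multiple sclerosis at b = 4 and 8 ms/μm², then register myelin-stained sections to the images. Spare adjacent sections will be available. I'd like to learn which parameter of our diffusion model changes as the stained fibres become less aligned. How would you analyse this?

The usual route is to regress the signal on myelin dispersion alone and match the slopes to model predictions, but those slopes also carry the effects of correlated tissue features. In fixed, partly lesioned macaque white matter at b = 7 and 10 ms/μm², that route confidently selects extra-axonal signal replacing intra-axonal signal. Including the other stain metrics changes the answer to fibre dispersion. Your tissue and shells differ, so test for the switch yourself.

Stain the spare sections for Nissl and register them too. Extract density and dispersion from both stains in every voxel. Regress each shell's spherical mean and anisotropy on all four metrics together, then on myelin dispersion alone, using identical voxels.

Plot each set of myelin dispersion slopes over its winning prediction, since even a poor match can score nearly 100%. Watch the spherical mean, which a fraction swap shifts slightly and dispersion leaves alone.

If the fits agree, keep the answer provisionally. If the winner changes or the slopes move beyond their uncertainty, adopt the joint result when its pattern matches, and otherwise report it as unexplained.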